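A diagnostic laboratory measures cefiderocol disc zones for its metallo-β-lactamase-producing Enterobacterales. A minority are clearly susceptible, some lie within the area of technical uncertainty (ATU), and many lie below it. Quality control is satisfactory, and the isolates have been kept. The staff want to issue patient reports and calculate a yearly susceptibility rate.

Question 1. Which results need confirming?

Answer. All those within or below the ATU do. Checking the ATU alone misses false resistance among the smaller zones, which can be common in these organisms.

Question 2. What settles the category?

Answer. Iron-depleted broth microdilution does, with ≤2 mg/L read as susceptible, subject to current breakpoints. Reports and the yearly rate should await it.

Question 3. Can staff assume the small zones are all wrong?

Answer. No, because some reflect true resistance. Evidence on the error's size is limited, so they should compare both methods on their own isolates.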